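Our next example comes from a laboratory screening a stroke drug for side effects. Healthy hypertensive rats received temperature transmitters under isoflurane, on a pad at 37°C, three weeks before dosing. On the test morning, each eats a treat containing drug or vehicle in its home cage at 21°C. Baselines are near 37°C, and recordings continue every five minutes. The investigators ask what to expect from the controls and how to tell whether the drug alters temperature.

You may remember that isoflurane, a heating pad and a cool room can spell trouble. When a rat comes straight off the pad, its skin vessels may still be dilated and its heat production low. It can sink to around 34.5°C some 45 minutes after waking, whatever it was given.

But look at the date of this operation. It was three weeks ago, and nobody is anesthetized on the test morning. These animals regulate their temperature normally, and a healthy adult rat copes well with a cage at 21°C.

So we make the ordinary prediction. The controls should remain near their baseline, following their daily rhythm, perhaps with a small, brief rise as they become active and eat. We draw no recovery trough, and we have no reason to add warming mats.

Dose both groups at the same time of day, subtract each rat's baseline, and compare the changes between drug and vehicle, treating the animal as the unit of analysis. If only the treated rats cool, read that as an effect of the drug.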